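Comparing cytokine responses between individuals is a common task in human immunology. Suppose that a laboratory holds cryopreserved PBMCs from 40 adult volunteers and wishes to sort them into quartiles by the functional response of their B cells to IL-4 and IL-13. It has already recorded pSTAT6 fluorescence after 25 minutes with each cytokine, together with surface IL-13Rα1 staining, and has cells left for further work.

Quartiles drawn directly from these data may place weak responders near the top. The cause is IL-13Rα1-LOR1a, a variably expressed isoform lacking part of the cytoplasmic tail. It sustains appreciable STAT6 phosphorylation, induces many target genes poorly and antagonizes the complete receptor. The surface stain counts both forms.

Classification should instead rest on a downstream product. Negatively selected B cells are divided among untreated, IL-4 and IL-13 cultures, with 20 ng/mL as a starting dose. After about a day, CD23 is measured on viable CD19-positive cells, and each cytokine is scored separately:

Induction = % CD23-positive (treated) − % CD23-positive (untreated, harvested simultaneously)

Day-zero values cannot replace the second term, as CD23 decays during culture. Dose and duration should be piloted to avoid saturation. The pSTAT6 values then serve to identify donors whose signaling starts normally but yields little.

Evidence from donors is sparse and concerns IL-13. Because IL-4 can bypass IL-13Rα1 through the common gamma chain receptor, its two readouts may agree better. A scatter plot for each cytokine will show whether they do.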